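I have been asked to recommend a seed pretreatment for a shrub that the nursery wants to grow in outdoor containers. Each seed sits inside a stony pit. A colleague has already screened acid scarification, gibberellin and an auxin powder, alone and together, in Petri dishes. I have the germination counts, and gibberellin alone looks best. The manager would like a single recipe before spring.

Most people would adopt gibberellin and drop the rest. But dishes hold hormone against the seed, while watering may wash it away before enough crosses an intact pit. That explanation is unproven, yet rankings can reverse in soil, where a combination that looked poor may win. Before discarding anything, I will sow untreated seed, each single treatment, acid plus gibberellin, and all three together in our usual containers, about 70 seeds each, watered normally. Live seedlings per seed sown, after at least two months, will decide the recipe.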